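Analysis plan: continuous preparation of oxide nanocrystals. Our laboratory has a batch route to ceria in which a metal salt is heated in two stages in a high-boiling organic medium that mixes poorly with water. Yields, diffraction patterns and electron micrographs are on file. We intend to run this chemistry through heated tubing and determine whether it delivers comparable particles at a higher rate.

The natural first attempt is to pump the reaction mixture by itself, but this clogs the hot tubing. The next is to separate it into droplets with water and apply pressure to prevent boiling. We will add water and deliberately let it boil, with no back-pressure regulator. Steam appears to propel the organic droplets and keep the channel clear, so pressurizing could remove the benefit.

**Operation.** The feed will be about 0.05 M dried cerium acetate in benzyl alcohol and oleylamine, 7:3 by volume. A peristaltic pump will deliver it at 2 mL/min, with water at 1.5 mL/min, to an unheated T-fitting. Fluoropolymer tubing of 1 mm bore will provide 3 m at 120 °C, 3 m at 180 °C and 3 m of cooling, without reproducing the long batch holds. The open outlet will be secured in a vented receiver behind a fume hood shield. We will recover the yellow particles from the phase beneath the emulsion and wash them with ethanol and cyclohexane.

**Transit.** Nominal residence time is πr²L/Q, for inner radius r, length L and total flow Q, or about 40 seconds per zone. Because boiling invalidates this figure, we will time a tracer and adjust length according to yield.

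**Output.** Theoretical output is concentration times precursor flow times 172 g/mol, or 17.2 mg/min. Before calculating recovery, we will subtract the water, ligand and carbonate found by thermogravimetry, typically a fifth of the powder. Timed fractions will show whether operation is steady. We anticipate roughly twenty times the production rate of a small batch.

**Quality.** Line broadening and microscopy will be compared with a batch control. We expect uniform, separate fluorite single crystals of similar shape and about twice the size.

**Limits.** The steam mechanism is inferred from one chemistry. Pressure fluctuations, pressurized operation and long-term fouling are uncharacterized, so we will inspect the tubing after every run.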